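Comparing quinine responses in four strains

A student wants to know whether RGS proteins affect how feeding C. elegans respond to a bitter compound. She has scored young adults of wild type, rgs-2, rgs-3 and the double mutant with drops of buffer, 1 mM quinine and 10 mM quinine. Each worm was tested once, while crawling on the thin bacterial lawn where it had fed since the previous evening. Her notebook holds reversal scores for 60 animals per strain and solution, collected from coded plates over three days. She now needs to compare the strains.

Such scores arise when a drop meets the nose of a worm, sensory neurons, chiefly ASH, detect the quinine, and the animal either backs away or continues. Each worm contributes one yes or no, and the fraction reversing estimates the response probability under those conditions.

When worms are moved to unseeded plates, that probability changes as they wait. RGS mutants can pass from looking defective to looking hypersensitive, at roughly 30 minutes for rgs-2 or rgs-3 alone and 45 to 60 minutes for the double mutant. Even an identical wait can then give the wrong direction, so every strain must be followed for at least an hour beside wild type.

These worms, however, were tested on the lawn where they had been feeding. No deprivation had begun, and the question concerns feeding animals. The ordinary comparison is appropriate.

1. Confirm that scoring followed one rule, with the drop placed ahead of a forward-moving worm and reversal counted within four seconds of contact.
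2. For each strain, solution and day, divide the number reversing by the number tested.
3. Inspect the buffer scores. Frequent reversal to buffer would make a high quinine score hard to interpret.
4. At each dose, subtract the same day's wild-type fraction from the mutant fraction. A positive difference at 1 mM suggests hypersensitivity, and a negative one at 10 mM suggests impaired avoidance.
5. Fit a logistic regression with genotype, dose, their interaction and day, allowing for animals that shared a plate. Report confidence intervals and adjust for multiple comparisons. With 60 animals per group, differences much below 20 percentage points will remain uncertain.
6. State each result with its dose and the words "on food."

The student can complete this analysis with the data she has. Her conclusions will describe avoidance during feeding, as she intended.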